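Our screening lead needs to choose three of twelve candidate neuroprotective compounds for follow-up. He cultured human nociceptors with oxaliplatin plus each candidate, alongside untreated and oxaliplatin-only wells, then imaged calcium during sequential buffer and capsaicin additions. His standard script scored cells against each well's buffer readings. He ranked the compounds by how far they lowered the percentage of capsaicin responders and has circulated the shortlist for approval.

Rescore the plate with capped thresholds before choosing any compound. Oxaliplatin can make neurons respond to buffer delivery, which raises a buffer-derived threshold and hides capsaicin responders. A candidate that worsens excitability could therefore top this ranking.

Measure ΔF from each addition's preceding baseline to its smoothed peak. From pooled untreated wells, fix one limit, C, above buffer noise and below clear capsaicin signals, making sure imaging settings match. In every well, count capsaicin responses exceeding the smaller of C and that well's buffer mean + 3 SD. Alongside this, tabulate the percentage of cells whose buffer ΔF exceeds C. Favor compounds that return both percentages toward untreated levels.

Since the cap has support from only one culture system, check that the shortlist survives reasonable shifts in C. Examine noisy wells for false positives, and withhold the ranking if signal and noise overlap substantially. Mechanical responses can still enter the capsaicin count, so check finalists within the selected subset of buffer-negative cells and confirm specificity with a TRPV1 antagonist.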